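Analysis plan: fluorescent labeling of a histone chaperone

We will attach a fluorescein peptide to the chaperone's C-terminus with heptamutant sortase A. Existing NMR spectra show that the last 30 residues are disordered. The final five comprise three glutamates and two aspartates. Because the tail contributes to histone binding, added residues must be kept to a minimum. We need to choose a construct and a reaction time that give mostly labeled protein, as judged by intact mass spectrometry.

The usual first design would fuse the recognition motif straight onto the flexible tail. However, an acidic run immediately before the motif can make ligation slow and incomplete despite disorder. We will therefore insert one glycine before the motif and retain the customary glycine after it.

The pilot will run at room temperature with the fluorescein peptide at its working concentration, sampled half-hourly for four hours. We expect high conversion to take hours even with abundant peptide, and a smaller excess may be slower or less complete.

From deconvoluted peak areas, we will calculate conversion as product / (product + substrate + hydrolyzed protein), assigning solvent adducts to their parent species. The start of the product plateau will set the preparative reaction time.

If the chaperone degrades during incubation, we will switch to a ten-residue glycine-serine spacer, which can shorten the reaction to about half an hour. These timings rest on narrow evidence, so our pilot takes precedence. Finally, we will compare histone binding by the labeled and native proteins.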